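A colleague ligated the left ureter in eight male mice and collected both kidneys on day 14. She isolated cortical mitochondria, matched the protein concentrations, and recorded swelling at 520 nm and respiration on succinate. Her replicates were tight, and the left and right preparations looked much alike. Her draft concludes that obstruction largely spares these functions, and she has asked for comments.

The conclusion does not follow, because both kidneys may be impaired. The right kidney takes on extra filtration and shares circulating injury signals, and by day 14 its mitochondria can be substantially affected. Comparing sides cancels any shared damage.

The draft should say that no difference was detected and that this design cannot separate no effect from a bilateral one. To settle it, she needs a new cohort with concurrent sham-operated mice, processing all three kidney groups together and comparing each side with sham using confidence intervals.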